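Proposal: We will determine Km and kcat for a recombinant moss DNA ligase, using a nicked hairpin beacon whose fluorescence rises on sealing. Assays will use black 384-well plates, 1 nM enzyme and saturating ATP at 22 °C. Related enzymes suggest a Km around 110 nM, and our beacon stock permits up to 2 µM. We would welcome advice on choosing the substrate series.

Review: Pushing towards saturation would also concentrate your reporter. Materials that interact with themselves can give a smaller response at higher loading. Some plant extracts, for instance, make cultured cells leak at low doses yet look harmless at high ones, possibly because the damaging constituents precipitate. If your beacon also underperforms when concentrated, both constants will come out low, or the ligase will seem inhibited by its substrate.

Beacon readouts can fail before the enzyme saturates. One lags and gives declining rates above roughly 300 nM, while gel evidence, admittedly slight, shows no inhibition up to 1,200 nM. The mechanism is unsettled, and your limit may differ.

I recommend triplicates at 11, 22, 45, 75, 110, 150, 190 and 225 nM, although stopping at twice Km leaves kcat extrapolated. Add 300, 600 and 1,200 nM to look for delayed traces. Before proposing inhibition, confirm any decline on a urea gel with end-labelled, quencher-free substrate, comparing amounts of product.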